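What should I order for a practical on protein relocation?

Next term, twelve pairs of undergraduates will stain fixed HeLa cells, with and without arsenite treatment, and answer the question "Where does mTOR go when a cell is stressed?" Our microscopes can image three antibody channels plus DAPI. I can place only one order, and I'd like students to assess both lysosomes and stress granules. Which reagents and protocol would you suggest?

Most people would buy one trusted mTOR antibody, such as Cell Signaling 7C10, and a marker for each compartment. The class could then wrongly believe it had proved that mTOR avoids granules. In arsenite-stressed HeLa cells, 7C10 stains late endosomes and lysosomes, generally clustered next to the nucleus, while another mTOR antibody stains stress granules away from those clusters. Buying a knockdown-validated product doesn't help, as validation cannot uncover what an antibody overlooks.

1. Order 7C10 for the lysosomal pool and an antibody reported to stain the granule pool. The likely pick for the latter is Santa Cruz sc-1549-R, so try it on spare coverslips before term.

2. Order LAMP1 and TIAR antibodies from two different non-rabbit hosts, with matching secondaries.

3. Serum-starve the cells overnight. Have staff treat half the coverslips with 500 µM sodium arsenite for one hour.

4. Fix them all in 4% paraformaldehyde, then permeabilize in 0.2% Triton X-100.

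5. Give each pair two stressed and two untreated sister coverslips. Within each condition, one gets 7C10 and the other gets the granule antibody. Don't combine them, because ordinary secondaries will recognize both rabbit primaries.

6. Co-stain all four for LAMP1 and TIAR.

7. Have students tabulate overlap with each marker separately for each mTOR antibody, writing "not detected with this antibody" wherever they are tempted to write "absent."

Someone will ask why the antibodies disagree. One possibility is that each compartment leaves a different part of mTOR accessible. Cross-reaction with another granule protein also remains possible, though mTOR's partner Raptor enters granules too, which favors a real pool. An mTOR knockdown would be a sensible extension for anyone building a claim on the granule signal. Your shopping list is the same whichever explanation holds, so put both mTOR antibodies on the order.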